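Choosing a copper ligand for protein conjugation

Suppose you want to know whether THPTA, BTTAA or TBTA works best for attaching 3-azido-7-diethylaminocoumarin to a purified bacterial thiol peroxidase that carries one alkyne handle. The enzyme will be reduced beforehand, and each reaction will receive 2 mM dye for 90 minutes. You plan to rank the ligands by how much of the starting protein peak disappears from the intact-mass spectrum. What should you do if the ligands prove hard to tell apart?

Check whether the dye is consuming protein on its own. A reduced bacterial peroxiredoxin is modified by millimolar azidocoumarin inside an hour, with neither copper nor alkyne. Thiol peroxidases belong to that family, so some loss of your starting peak could be unrelated to the ligand.

Before ranking anything, incubate reduced enzyme lacking the handle with 2 mM dye and no copper for the whole 90 minutes. Use your reaction buffer and lighting, and include a vehicle-only tube. Desalt both and deconvolute on either side of the parent mass. Look for +230.27 Da, assigned as dye addition minus N₂, and −32.06 Da, assigned as sulfur loss. Dehydroalanine, at −34.08 Da, is a different species.

If the dye produces new peaks, try capping free thiols and working in the dark. Neither is a guaranteed cure, so repeat the test and continue only when the peaks have gone.

Once the test is clean, compare the ligands under those conditions. Choose the one that gives the largest share of true click product, which lies 258.28 Da above the alkyne-bearing protein.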